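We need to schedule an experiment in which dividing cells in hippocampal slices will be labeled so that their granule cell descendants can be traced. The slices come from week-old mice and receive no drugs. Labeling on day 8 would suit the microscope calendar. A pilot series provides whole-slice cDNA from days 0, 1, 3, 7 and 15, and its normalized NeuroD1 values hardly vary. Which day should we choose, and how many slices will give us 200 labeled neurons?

The number of slices depends on granule cell production at labeling, so first work out what the pilot can say about production.

1. A lysate adds together RNA from every cell. The amount of a transcript is therefore the sum, over cell types, of cell number multiplied by copies per cell.

2. That sum follows progenitor numbers only if expression stays confined to progenitors at a roughly constant level. Specificity in the animal does not guarantee this in culture. Bulk NeuroD1 can stay near its initial value while production sinks about tenfold within a week. Maturing neurons may keep expressing it, though that is untested. The flat pilot therefore gives no support to day 8.

3. DCX and Hes5 do follow the decline in untreated slices, so measure them in the existing cDNA.

4. Each PCR cycle ideally doubles the product, making starting quantity proportional to 2^−Ct. Setting ΔCt = target Ct − reference Ct gives a normalized quantity of 2^−ΔCt. Relative to fresh tissue, the percentage is then 100 × 2^−(ΔCt − mean day 0 ΔCt).

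5. Anticipate about half by day 3 and 20–30% eventually. These values are thinly supported and may shift with your medium. If your curves fall similarly, label on day 0 or as soon afterward as possible.

6. The transcripts fall less than production does, so they cannot supply the yield. Obtain it by giving sister slices BrdU for 48 hours from day 0 or day 7, growing them another 14 days, and counting BrdU/Prox1 cells per dentate area. The late count divided by the early count estimates the fraction remaining, f.

7. Measure the yield per slice, y, with your tracing label applied on day 0. You need about 200/y slices for early labeling and roughly 200/(f × y) a week later. If f is near 0.1, the convenient date costs ten times as many slices.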